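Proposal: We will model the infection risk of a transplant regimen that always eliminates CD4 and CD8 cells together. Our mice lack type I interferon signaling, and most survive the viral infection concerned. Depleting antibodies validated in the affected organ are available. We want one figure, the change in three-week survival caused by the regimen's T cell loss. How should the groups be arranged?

Review: Incomplete depletion in tissue is the obvious concern, but your antibodies are validated there.

I also paused over treating two interacting populations as one. Where a part becomes harmful without its partner, total removal can hide the cost of partial removal. In this kind of mouse, losing one subset can be deadlier than losing both. Reports conflict, so anyone asking about individual subsets should check each separately.

That pattern misleads only when the combined result is used to judge the parts. Your regimen never removes just one, and you want the net effect of losing both, which two groups measure directly.

Randomize mice to isotype control or to anti-CD4 plus anti-CD8, maintain depletion for the three weeks, and report the survival difference with its confidence interval. Single depletions are unnecessary.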